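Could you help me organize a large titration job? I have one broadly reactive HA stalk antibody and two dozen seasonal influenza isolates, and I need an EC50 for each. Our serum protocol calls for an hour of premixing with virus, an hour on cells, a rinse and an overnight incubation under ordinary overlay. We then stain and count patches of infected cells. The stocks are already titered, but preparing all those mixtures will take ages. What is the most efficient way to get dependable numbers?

Every patch you count records two events: virus entered a cell, and infection then spread to its neighbors. A stalk antibody can prevent the second even after missing the first, possibly by binding newly made HA on infected cells. Your serum protocol discards that activity, which can push EC50s up by around an order of magnitude. The priority is therefore to put antibody in the overlay. Premixing is the step you may be able to lose.

Start with a few isolates covering each subtype.

1. Set up three arms, at least in triplicate. Give one antibody throughout, one antibody in the overlay alone, and one your current treatment.
2. Prepare about eight threefold dilutions around the EC50 expected with continuous exposure. If that is 0.6 μg/ml, run from 30 to 0.014 μg/ml. Take the rinsed arm up to about 60 μg/ml.
3. Infect confluent MDCK-SIAT1 cells in 24-well plates for an hour at 37°C, aiming for 30 to 60 foci in control wells.
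4. Exchange the inoculum for 0.5% Avicel. For the first two arms, make sure the antibody is at its full intended concentration after mixing into the overlay.
5. Stain for nucleoprotein 16 to 20 hours later.
6. Score only groups of at least five infected cells, and fix that rule in advance. Counting lone cells would hide blocked spread.
7. Fit 100 × (1 − treated foci / untreated foci) against log concentration, then divide each arm's EC50 by the continuous value.

If the overlay-only ratio is one within replicate scatter, run the remaining isolates without premixing. A high ratio in the rinsed arm confirms that antibody is needed during replication.

Do not skip this pilot, because support for the shortcut comes from just one antibody and one cell line. If it fails, use continuous exposure. Either way, report the timing and counting rule with your results.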